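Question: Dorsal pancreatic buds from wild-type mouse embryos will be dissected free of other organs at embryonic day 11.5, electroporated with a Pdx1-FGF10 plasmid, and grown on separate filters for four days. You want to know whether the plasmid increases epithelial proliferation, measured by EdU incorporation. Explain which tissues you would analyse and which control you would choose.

Model answer: A growth factor is being directed by a reputedly specific promoter, and markers of identity are often shared with unexpected cells. In inflamed skin, for instance, standard macrophage markers also appear on cells that probably belong to another lineage. In whole transgenic embryos, Pdx1-driven FGF10 can deform lung lobes, apparently by maintaining early cells that would otherwise silence the promoter.

Such an effect requires a second organ that contains the construct. Here the plasmid is introduced after the pancreatic bud has been isolated, so there is no lung to receive or express it.

The ordinary design is therefore sufficient. I would analyse only the cultured buds, use littermate buds electroporated with empty vector as controls, and compare the fractions of EdU-positive epithelial cells, treating each bud as one replicate.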